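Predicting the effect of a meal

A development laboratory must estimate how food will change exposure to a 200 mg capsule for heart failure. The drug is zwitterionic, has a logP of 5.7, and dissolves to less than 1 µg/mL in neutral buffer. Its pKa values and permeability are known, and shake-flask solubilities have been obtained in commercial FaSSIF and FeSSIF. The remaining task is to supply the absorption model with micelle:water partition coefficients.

Fitting only the commercial media risks exaggerating fasted absorption and thus shrinking the predicted meal effect. They omit fatty acids, which can reduce fasted solubility about twofold and push fed solubility severalfold up or down according to pH. How widely this applies is uncertain, so the direction must be measured.

Prepare each medium plain and supplemented. The fasted supplement is 0.53 mg/mL oleic acid with 0.027 mg/mL cholesterol, and the fed supplement is 6.5 with 0.72 mg/mL. Determine solubility at pH 6.5 for fasted media and pH 5, 6.5 and 7 for fed media.

Fit S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W), where S0 and Si are neutral and ionized aqueous solubilities, Kn and Ki their coefficients, B the bile salt molarity, and W 55.6 M. Because the equation ignores lipid composition, the plain and supplemented pairs require separate fits. Begin with fasted pH 6.5 and fed pH 5, reserving the other values to expose misfit.

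Simulate both states with each set, provisionally preferring the supplemented one. Validate against fasted clinical exposure, since permeability-limited fed absorption can match either set.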